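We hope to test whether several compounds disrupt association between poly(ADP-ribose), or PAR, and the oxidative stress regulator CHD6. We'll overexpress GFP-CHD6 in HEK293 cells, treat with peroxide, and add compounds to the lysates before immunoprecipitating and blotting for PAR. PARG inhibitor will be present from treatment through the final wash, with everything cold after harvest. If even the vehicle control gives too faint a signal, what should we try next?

Best answer: The standard diagnosis is that PAR is being degraded during handling, but continuous PARG inhibition and cold buffers make that unlikely.

Look earlier, at the fact that one culture must both overproduce a regulator and generate the molecule it binds. If the regulator holds back production of that molecule, the shortage exists before lysis, and neither gentler washing nor more bait will cure it. Your vehicle lane would then be faint for lack of PAR, leaving no room to see a compound reduce it. You might discard useful compounds or decide that there was no interaction to disrupt.

High CHD6 levels do strongly suppress peroxide-induced PAR, even when PARG is inhibited. Before transfecting more DNA, blot total PAR from GFP-CHD6 and GFP-only cells kept in 5 µM PARG inhibitor, with and without 1 mM peroxide for an hour.

If the response is lost, drop the peroxide and use a fixed supply of polymer. Bind 50 µL of 10 µM biotin-PAR to streptavidin-agarose for 30 minutes at 4°C, quench with 80 µM biotin, and wash twice. Rotate 5 µL of beads with 2 mg of extract for two hours in the cold, wash, and blot for GFP. Establish specific capture using biotin-only beads, GFP alone and GFP-CHD4, then add your compounds and look for reduced GFP-CHD6 retention relative to vehicle.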